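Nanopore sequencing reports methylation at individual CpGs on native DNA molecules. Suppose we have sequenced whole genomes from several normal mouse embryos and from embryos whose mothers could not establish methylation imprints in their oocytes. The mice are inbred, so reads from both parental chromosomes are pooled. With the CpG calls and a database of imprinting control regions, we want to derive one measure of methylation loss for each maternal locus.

Averaging within database intervals assumes that their edges are exact, although they can split or clip a region and exclude much of its signal. An imprinted CpG is methylated on one parental copy, giving (100% + 0%) / 2 = 50%, and approaches zero after loss. This holds whichever side of an annotated edge it occupies. It follows that we should search gaps and 1–2 kb flanks for that signature, then connect or stretch intervals through adjoining CpGs that show it reproducibly. Only then do we average over shared, adequately covered sites and subtract mutant from control.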